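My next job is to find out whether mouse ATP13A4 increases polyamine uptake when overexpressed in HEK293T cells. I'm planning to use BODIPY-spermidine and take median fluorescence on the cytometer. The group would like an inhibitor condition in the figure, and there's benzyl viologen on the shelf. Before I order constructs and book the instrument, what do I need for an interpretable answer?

I need an inactive mutant of the mouse protein, because an ineffective drug would look just like an ineffective transporter. With human ATP13A4 in MCF10A cells, uptake rises tenfold or more, yet benzyl viologen doesn't measurably reduce it. The spermidine analog MGBG does. I'm changing both the species and the host line, so I can't borrow either outcome.

My pilot will put wild-type and mutant overexpressers through three pretreatments: vehicle, 1 mM benzyl viologen for 90 minutes, and 10 µM MGBG for 30 minutes. All then get 1 µM probe for 2 hours and a viability stain. MCF7 cells go alongside to confirm that both stocks are active.

I can judge the drugs only if wild type clearly exceeds mutant with vehicle. That comparison will tell me which drug is usable, without explaining any failure. If benzyl viologen shrinks the difference and the cells stay healthy, I'll keep it and avoid MGBG's inhibition of polyamine synthesis. If only MGBG shrinks it, I'll switch. If both fail, I'll build the figure on wild type versus mutant.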